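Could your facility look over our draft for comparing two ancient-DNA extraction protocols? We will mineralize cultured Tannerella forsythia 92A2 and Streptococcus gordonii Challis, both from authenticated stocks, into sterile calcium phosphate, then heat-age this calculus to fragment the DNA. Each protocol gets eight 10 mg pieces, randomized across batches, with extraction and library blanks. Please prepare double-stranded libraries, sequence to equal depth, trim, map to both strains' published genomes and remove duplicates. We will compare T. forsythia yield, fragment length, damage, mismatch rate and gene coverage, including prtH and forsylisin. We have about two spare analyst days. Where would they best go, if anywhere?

Suppose one protocol returns more T. forsythia DNA, shorter fragments and fuller gene coverage. Variation among pieces or processing days could imitate that advantage, but eight equal-mass pieces per protocol, randomized across batches, provide replication against both. Laboratory contamination would be exposed by the extraction and library blanks. Equal sequencing depth and duplicate removal prevent extra sequencing or amplification from passing as better recovery.

Misassigned reads could also inflate coverage or mismatch rates, and in real calculus, with its many related organisms, that would merit analyst time. Here the matrix is sterile and contains only two authenticated, distantly related strains. Both genomes are included in the mapping, so S. gordonii reads have their proper destination. Any ambiguity should be largely confined to highly conserved regions such as ribosomal genes, with little bearing on prtH or forsylisin.

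Strain divergence is another familiar source of apparent damage or missing genes, but the references belong to the very strains being cultured. Any residual assembly error or culture-acquired mutation would be shared by both arms. It might leave a local gap in both, but would be unlikely to create a general advantage for either. Differences in coverage that follow from recovering shorter fragments are part of the performance being measured.

If the protocols instead look alike, the question is whether the workflow erased a difference. Double-stranded library preparation loses some very short or heavily damaged molecules, so it could conceal an advantage confined to those. That limits the conclusion to double-stranded libraries, which are the stated workflow, and further analysis could not recover molecules that were never sequenced. Likewise, heat aging only approximates burial, but both protocols face the same material, and the planned length and damage measurements will show what was recovered from it.

None of these possibilities leaves a gap that two more days of analysis would usefully close. The comparison should proceed as drafted, and the spare analyst days can go to other work.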